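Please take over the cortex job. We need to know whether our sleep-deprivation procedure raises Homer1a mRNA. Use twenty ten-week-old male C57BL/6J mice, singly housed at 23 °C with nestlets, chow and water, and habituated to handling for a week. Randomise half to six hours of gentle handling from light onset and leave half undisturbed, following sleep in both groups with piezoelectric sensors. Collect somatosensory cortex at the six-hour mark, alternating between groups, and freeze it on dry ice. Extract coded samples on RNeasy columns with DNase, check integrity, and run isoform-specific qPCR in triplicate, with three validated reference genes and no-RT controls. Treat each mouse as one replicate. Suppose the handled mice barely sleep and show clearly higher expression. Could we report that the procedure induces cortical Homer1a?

The claim I need to support is that this procedure raises Homer1a mRNA in cortex, so I am looking for anything else that could separate the groups. Stress comes to mind first, because gentle handling brings arousal, movement and whisker stimulation along with lost sleep, and somatosensory cortex responds to such activity. Habituation will reduce the stress without abolishing it. That would matter if we attributed the rise to sleep loss alone, but all these effects belong to the procedure we are testing.

Next I consider timing. Homer1a varies across the day and normally falls as mice sleep through the early light period. Both groups are collected at the same circadian time in alternating order, so neither clock time nor dissection order should favour one. Some of the difference may reflect a decline in the sleeping controls, but those animals show what would have happened without handling, which is the comparison we want. Piezoelectric sensors can confuse quiet wakefulness with sleep and pick up handling movements, although such errors would affect the estimate of sleep lost rather than the expression result.

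Could the assay be measuring the wrong thing? Homer1a shares sequence with the longer, constitutive Homer1 transcripts, but the qPCR is isoform-specific. Its distinctive region comes from intronic sequence, which makes genomic DNA a plausible contaminant, and the DNase treatment and no-RT controls address that directly. Prolonged waking can shift individual housekeeping transcripts, but three validated references are unlikely to move together enough to create a clear increase. The integrity check covers unequal degradation.

I would go ahead as planned. If the handled mice barely sleep and show clearly higher expression, I am confident we could report that the procedure induces Homer1a mRNA in the somatosensory cortex of these male mice, relative to undisturbed, time-matched controls. The risk of that statement misleading anyone seems low, because it names the intervention we randomised and the quantity we measured.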